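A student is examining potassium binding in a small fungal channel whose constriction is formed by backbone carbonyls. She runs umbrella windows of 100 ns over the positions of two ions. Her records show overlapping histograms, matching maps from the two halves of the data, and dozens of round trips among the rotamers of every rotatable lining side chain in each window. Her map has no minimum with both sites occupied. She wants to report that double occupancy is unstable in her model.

An umbrella map represents equilibrium only when the motions left unbiased are adequately sampled within the windows.

**Question 1. When can a side chain make a real minimum disappear?**

This can happen when its rotamer affects an ion-coordinating backbone group and changes only occasionally. The windows then carry unequilibrated rotamer populations, even if the side chain never contacts an ion and the position histograms overlap. Such a case requires separate maps with each rotamer restrained, followed by torsional profiles at fixed occupancies.

**Question 2. Which observation settles whether that applies here?**

Every rotatable lining side chain makes dozens of round trips per window. Each therefore samples its rotamers in the proportions appropriate to those ion positions. Histogram overlap alone would not have established this.

**Question 3. What should she do now?**

She should keep the ordinary WHAM map, estimate errors by block analysis, and report that double occupancy is not a stable state with this force field. Dihedral restraints are unnecessary, because her simulations already average properly over the rotamers.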